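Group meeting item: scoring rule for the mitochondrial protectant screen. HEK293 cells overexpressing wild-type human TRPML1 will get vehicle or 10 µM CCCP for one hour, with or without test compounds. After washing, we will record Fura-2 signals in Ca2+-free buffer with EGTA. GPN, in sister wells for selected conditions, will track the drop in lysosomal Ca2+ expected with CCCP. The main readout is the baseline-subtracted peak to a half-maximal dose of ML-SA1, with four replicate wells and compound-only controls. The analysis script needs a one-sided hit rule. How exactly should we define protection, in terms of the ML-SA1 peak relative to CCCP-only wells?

The tempting rule is that CCCP drains lysosomal Ca2+, the ML-SA1 peak falls, and a protectant raises it again. That works only if the peak mainly reports store content. At a half-maximal dose, it also reports how readily TRPML1 opens and how quickly the cytosol clears Ca2+.

CCCP can affect both. Mitochondrial stress generates oxidants that activate TRPML1, and a submaximal agonist dose leaves room for sensitization to show. Depolarized mitochondria also take up less Ca2+, while low ATP can slow the pumps. Washing need not reverse these effects promptly. A smaller store could therefore give an unchanged or larger peak, even as GPN shows the expected drop. A high peak might then mark an injured cell, and a real protectant would lower it.

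EGTA makes entry through surface TRPML1 a minor concern, and compound-only wells should expose fluorescence artifacts and direct channel agonists or blockers. Neither tells me the direction of the CCCP effect. GPN cannot either, because it bypasses channel gating.

I think an increased peak after CCCP is quite plausible, perhaps more likely than a decrease, but I am not sure enough to hard-code it. I would fix the sign once, using an independent vehicle versus CCCP pilot under these exact conditions. If those groups do not separate reproducibly, this readout cannot support a hit rule.

Protection should mean movement from the CCCP-only peak toward the vehicle peak. With C as the CCCP-only mean, V as the vehicle mean and T as the compound plus CCCP mean, score R = (C − T)/(C − V). Call a hit when R exceeds a preset threshold, say 0.5, and its one-sided lower confidence bound exceeds zero, excluding compounds that substantially shift the peak on their own. If CCCP raises the peak in the pilot, protection means a lower peak than CCCP alone, regardless of what GPN shows.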